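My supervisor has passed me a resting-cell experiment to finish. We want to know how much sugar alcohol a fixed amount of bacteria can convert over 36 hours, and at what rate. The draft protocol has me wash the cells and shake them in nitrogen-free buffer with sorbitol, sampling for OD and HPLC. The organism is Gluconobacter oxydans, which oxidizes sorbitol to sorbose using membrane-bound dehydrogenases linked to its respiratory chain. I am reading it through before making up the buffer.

Before leaving out a nutrient, I should ask whether the reaction needs it. That matters in Clostridium thermocellum, where cellobiose fermentation gives out after about a day without nitrogen, possibly because enzymes that form pyruvate are activated by ammonium. For a run this long with that organism, I would supply urea and hold back sulfur.

My conversion, however, is a single oxidation at the membrane, with the electrons passing to oxygen. It does not run through glycolysis, and it needs no ammonium as a substrate or activator. I have no reason to redesign the medium, so I will use the nitrogen-free buffer as drafted.

I will keep the flasks well aerated, include one without sorbitol, and check that the OD does not climb. The yield will be moles of sorbose formed per mole of sorbitol consumed. For the specific rate, I will divide the rise in sorbose concentration by biomass concentration and by the hours between samples. Sampling every few hours at first will let me catch the rate before the substrate runs low.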